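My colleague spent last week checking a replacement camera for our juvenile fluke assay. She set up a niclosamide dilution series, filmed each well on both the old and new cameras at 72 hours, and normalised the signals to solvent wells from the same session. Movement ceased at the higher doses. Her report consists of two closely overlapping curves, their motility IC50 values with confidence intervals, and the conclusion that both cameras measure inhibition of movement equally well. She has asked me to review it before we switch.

A motionless fluke may be either paralysed or dead, and a camera records the same signal for both. That matters whenever stillness is converted into survival or a claim of killing, which requires an independent test such as live/dead staining.

Her report makes claims only about movement, which is exactly what she measured. Whether the still flukes were alive has no bearing on agreement between the cameras. She used controls from the same time point and labelled the IC50 values correctly, so I would accept the report as written and switch cameras without adding a stain.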